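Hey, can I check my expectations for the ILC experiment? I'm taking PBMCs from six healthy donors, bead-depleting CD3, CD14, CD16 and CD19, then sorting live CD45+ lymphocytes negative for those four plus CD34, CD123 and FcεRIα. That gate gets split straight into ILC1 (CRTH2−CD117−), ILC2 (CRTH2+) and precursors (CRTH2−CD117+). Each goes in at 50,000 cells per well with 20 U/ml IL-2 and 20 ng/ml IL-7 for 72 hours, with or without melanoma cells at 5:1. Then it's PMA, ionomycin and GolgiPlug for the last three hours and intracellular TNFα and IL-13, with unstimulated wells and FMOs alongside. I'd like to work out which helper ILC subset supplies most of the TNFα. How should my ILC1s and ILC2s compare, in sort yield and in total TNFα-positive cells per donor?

The comparison assumes that both gates contain helper ILCs at similar purity. ILC2s are positively identified by CRTH2, whereas ILC1s are simply whatever remains without CRTH2 or CD117. Contaminants therefore collect mainly on one side. The panel has no CD127 requirement and no CD94 or CD56 exclusion, and removing CD16 leaves CD56-bright and other CD16-negative NK cells behind.

These are not a trace population. As rough estimates, CD16-negative NK cells make up 0.5 to 2% of blood lymphocytes, while all helper ILCs together make up about 0.1% or less. Most of those NK cells will enter the ILC1 gate, and some with low CD117 will enter the precursor gate. They survive in IL-2 and IL-7 and readily make TNFα after PMA and ionomycin. Unstimulated wells and FMOs cannot correct this, because the staining is real. Melanoma exposure may also affect NK cells differently, so the error need not cancel between culture conditions.

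Plating equal numbers hides the yield difference, but calculating totals per donor brings it back. At roughly 100 to 500 ILC2s per million PBMCs, a single 50,000-cell well needs 100 to 500 million PBMCs before sorting losses. An ILC1 gate that fills wells easily would itself be a warning.

As gated, the “ILC1s” should outnumber the ILC2s by roughly tenfold or more and supply far more TNFα-positive cells, but most will be NK cells, so this will not identify the main helper ILC source. Require CD127 positivity and exclude CD94, ideally with NKp80, before splitting the subsets. CD56 exclusion also helps, although it loses some genuine ILCs. True ILC1 yields should then fall to around or below ILC2 yields, requiring much smaller cultures. Which subset supplies more TNFα-positive cells must then be measured, using each donor's corrected yield multiplied by the positive fraction.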